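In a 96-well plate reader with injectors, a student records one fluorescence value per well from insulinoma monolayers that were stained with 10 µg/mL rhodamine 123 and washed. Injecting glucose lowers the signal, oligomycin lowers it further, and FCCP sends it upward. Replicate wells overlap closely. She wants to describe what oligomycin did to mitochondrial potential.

**Most people would call the second drop hyperpolarization. Why is that unsafe?**
Mitochondrial light dominates each well, and oligomycin can diminish it despite quenching. Matching replicates and normal FCCP responses cannot exclude this.

**Can these readings be rescued?**
No. They cannot resolve nuclei, so that step must remain uninterpreted.

**What should she do instead?**
She should repeat under a high-resolution microscope, verifying mitochondria-free nuclear regions on a maximum time projection of spatially high-pass-filtered images. Hyperpolarization lowers their unfiltered, background-subtracted signal relative to baseline. Flat nuclei alongside fading filtered mitochondria reveal the artifact.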